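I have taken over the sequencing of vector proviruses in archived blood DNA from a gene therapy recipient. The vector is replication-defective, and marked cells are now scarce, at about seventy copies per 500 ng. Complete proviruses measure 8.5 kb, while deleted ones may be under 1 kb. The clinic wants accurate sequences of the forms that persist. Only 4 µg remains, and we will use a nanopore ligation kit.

Long and short proviruses can amplify together without the long ones vanishing, provided the PCR runs in brief rounds with purification between them. Raising a guessed efficiency ratio to the fortieth power misses this and would have me fractionating an irreplaceable sample.

I will therefore start six 500 ng reactions. Each gets six pre-amplification cycles and two cycles to attach unique molecular identifiers and universal tails, with beads after both stages. All the tagged product then enters ten cycles with LongAmp Taq, extending at 65°C for ten minutes. I will clean with 1.0× beads, recover 30 µl, and restart with 10 µl in fresh mix until I have completed four rounds. Renewed reagents and fewer primer artifacts are the likely benefit, though that explanation is unconfirmed.

I expect enough DNA for ligation and bands reaching 8.5 kb. After building consensuses, I will merge similarly sized sequences above 99.5% identity, since one provirus can acquire several tags. The spare DNA will supply a limiting-dilution check on lengths. Only a real absence of long products would justify fractionation.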